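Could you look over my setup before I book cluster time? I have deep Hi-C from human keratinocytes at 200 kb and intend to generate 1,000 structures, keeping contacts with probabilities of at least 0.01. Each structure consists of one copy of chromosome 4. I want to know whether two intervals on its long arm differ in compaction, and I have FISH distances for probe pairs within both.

Your setup is a reasonable starting point. A 0.01 cutoff causes trouble when whole-genome models are used to locate regions in the nucleus, because it removes the many rare contacts between chromosomes that jointly determine their positions. Your structures contain a single chromosome, and your question concerns its internal folding. There are no interchromosomal restraints to lose, so proceed with your usual threshold.

1. Extract the normalized chromosome 4 probabilities and mask poorly mapped bins.
2. Add contacts from the most probable down to 0.01, alternating assignment to structures and coordinate optimization until each stage converges.
3. Confirm that the population reproduces the input map and its decay of contact frequency with genomic separation.
4. Calculate each interval's radius of gyration in every structure. Use windows of equal genomic length, so that size does not masquerade as compaction.
5. Repeat with fresh random starts to see whether the difference exceeds variation between runs.

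Leave the FISH distances out of the fitting, and use them to test the predicted distances in both intervals.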